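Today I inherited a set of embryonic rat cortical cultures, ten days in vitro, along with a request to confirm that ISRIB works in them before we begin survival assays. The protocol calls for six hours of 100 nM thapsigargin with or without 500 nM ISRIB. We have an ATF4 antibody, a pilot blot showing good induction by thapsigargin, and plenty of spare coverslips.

I need to measure translation too, because ISRIB can partly restore it in these neurons while leaving ATF4 nearly intact. After five hours, I will label for 30 minutes with 50 µM homopropargylglycine in methionine-free medium and quantify the click signal in MAP2-positive cells against a cycloheximide control. Recovery would show activity even if ATF4 persists. ATF4 should fall in parallel ISRIB-treated HEK293 cells and in neurons given a PERK inhibitor, which therefore cannot stand in for ISRIB. Labs disagree about this pattern, so I will check it in our cultures.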